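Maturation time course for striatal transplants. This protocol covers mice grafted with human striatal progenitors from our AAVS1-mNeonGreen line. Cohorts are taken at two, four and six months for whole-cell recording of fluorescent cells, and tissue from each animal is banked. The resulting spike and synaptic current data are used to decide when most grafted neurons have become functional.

1. Confirm near-universal fluorescence before surgery, and differentiate a spare culture. Expression can fade as neurons form, even from this locus.

2. At every age, identify STEM121-positive, MAP2-positive cells before viewing the reporter. Record each animal's fraction, f, whose native signal would be targetable in a live slice. Give this priority, because if maturing neurons disappear from view, fluorescent recordings can suggest that development has stalled.

3. Compare visibility with that of human cells expressing SOX2 or DCX. The link between silencing and maturity rests on little evidence and needs checking locally.

4. Record faint and unlabeled cells as well. Add a red dye, note location and brightness, and stain for human and neuronal markers, since host neurons are also dark.

5. Weight the functional proportion of visible neurons by f and that of invisible neurons by 1 − f, then add them. If the latter proportion is unknown, try both zero and one and report the range.

6. Attribute fluorescence-guided results to reporter-positive cells, noting that better-connected neurons may be missing. Reporter loss itself does not demonstrate maturity.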